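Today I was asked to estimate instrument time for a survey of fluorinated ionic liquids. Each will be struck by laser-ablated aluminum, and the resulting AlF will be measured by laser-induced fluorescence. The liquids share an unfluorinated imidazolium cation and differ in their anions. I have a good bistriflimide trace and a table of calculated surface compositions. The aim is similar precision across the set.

The anion's identity can move the AlF signal by over an order of magnitude at similar fluorine exposure. That makes my table a poor basis for a budget, even with a factor of two in reserve. It would greatly overrate triflate, despite the CF₃ groups it shares with bistriflimide, and underrate tetrafluoroborate.

What I need is each anion's measured ratio to the reference, r. Provisionally I will use 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Those values have support from only one setup, so I will check them here. Unfamiliar anions need pilots before I promise anything, allowing for a shortfall beyond tenfold.

My estimate is then reference time divided by r under signal shot noise, or by r² under background noise. Triflate could thus cost about 14 to 200 reference runs.

I will request high fluence for faint samples, alternating references at the same fluence, and delay integrals that close before wall scattering contributes. Anything inexplicably weak gets repeated with an independent batch verified by proton and fluorine NMR.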